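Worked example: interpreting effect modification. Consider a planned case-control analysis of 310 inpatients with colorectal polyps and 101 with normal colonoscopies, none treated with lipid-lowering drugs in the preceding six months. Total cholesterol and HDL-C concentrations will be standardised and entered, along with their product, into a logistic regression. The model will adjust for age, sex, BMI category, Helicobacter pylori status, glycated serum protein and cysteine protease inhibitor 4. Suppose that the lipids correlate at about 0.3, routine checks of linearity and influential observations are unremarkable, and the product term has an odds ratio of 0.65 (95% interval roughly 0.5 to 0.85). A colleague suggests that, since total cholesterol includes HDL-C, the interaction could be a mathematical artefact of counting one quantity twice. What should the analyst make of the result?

I'll start with what the overlap does algebraically. Total cholesterol is HDL-C plus non-HDL cholesterol, so entering total and HDL-C as main effects is equivalent to entering the two components. If those act linearly and additively on the log odds, the true product coefficient is zero despite the overlap. A correlation of 0.3 costs little precision either, inflating the main-effect variances by about 10%.

There is a better version of my colleague's worry. The product contains an HDL-C squared component, so it could pick up unmodelled curvature. How much would that take? For roughly normal standardised variables correlated at 0.3, a little over half of an omitted quadratic coefficient would leak into the product term. To generate the observed log odds ratio of −0.43, I would need a quadratic coefficient of roughly −0.8, bending the log odds by about three units at two standard deviations. Routine linearity checks would be unlikely to miss that.

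I would therefore report the result as evidence of effect modification on the odds scale, which double counting does not explain. For each standard deviation increase in HDL-C, the odds ratio for polyps per standard deviation of total cholesterol is multiplied by 0.65 (roughly 0.5 to 0.85). I would present the cholesterol odds ratios at low, mean and high HDL-C, noting that raising total cholesterol at fixed HDL-C means raising non-HDL cholesterol. This is an adjusted association among these inpatients and does not by itself show that HDL is protective.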